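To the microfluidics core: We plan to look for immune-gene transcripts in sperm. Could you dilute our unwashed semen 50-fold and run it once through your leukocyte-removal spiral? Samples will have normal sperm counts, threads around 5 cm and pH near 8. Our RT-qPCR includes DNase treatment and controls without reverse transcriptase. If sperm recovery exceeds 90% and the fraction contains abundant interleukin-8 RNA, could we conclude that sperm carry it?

Reply: Genomic DNA is the obvious concern, but your DNase step and controls already address it.

What troubles us is the use of yield to vouch for purity. Finding the desired cells at the right outlet says nothing about where the others went, particularly in a native fluid that may affect large and small particles differently.

Semen as viscous as yours does this even when heavily diluted. Sperm travel outward as intended, but most leukocyte-sized beads can join them on a first run. Undispersed gel probably takes their place at the inner wall. Since a leukocyte contains much more RNA than a sperm, you could be assigning a white-cell transcript to sperm, and your result wouldn't distinguish the two.

We suggest booking four passes, because the earliest one or two largely condition this kind of sample and only the later ones remove large cells well. We would take 50 mL down to about 3 mL at our washed-cell flow rate, recirculating the outer fraction. On a spare aliquot, we'd count 10-µm beads after each pass and image their position, prewashing if they never return inward. Beads are only surrogates, so please also count leukocytes and assay CD45 RNA in the final fraction before attributing the signal to sperm.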